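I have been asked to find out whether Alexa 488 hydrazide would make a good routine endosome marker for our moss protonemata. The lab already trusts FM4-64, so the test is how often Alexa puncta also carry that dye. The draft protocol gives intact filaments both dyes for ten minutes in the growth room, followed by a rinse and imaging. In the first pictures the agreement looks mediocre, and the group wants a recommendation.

Rejecting the marker now would be premature. Moss has a wall, and two dyes differing in charge and size may cross it at different speeds. Endosomes made before the slower dye arrives would lower the agreement even if both tracers follow the same route. What matters most is getting both to the membrane before uptake starts, which means loading them together in the cold.

The conditions I know are for Chara, the evidence behind them is slim, and the wall's role is inferred. I will have to establish them for moss.

1. I will confirm that chilled filaments recover and resume uptake.
2. I will look for a clear viewing area. Chara needs a window made with blue light a day ahead, but moss may not.
3. I will prechill filaments in their medium for ten minutes.
4. I will apply 2 mM Alexa mixed with 10 µM FM4-64 on ice, starting with 45 minutes and trying longer periods until overlap stops rising.
5. I will rinse for ten minutes in ice-cold medium without dye and inspect one sample immediately. A glowing wall is acceptable, but cytoplasmic puncta would suggest that uptake was not blocked.
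6. I will warm the rest to room temperature for about 40 minutes, alongside warm-loaded filaments given an equal chase.
7. I will scan fast enough that spots do not shift between channels, then divide two-colour puncta by all Alexa puncta in each cell. Any intensity correlation goes in a separate column, since it can be modest even when nearly every spot has both dyes.

If cold loading removes most of the disagreement, I will recommend Alexa with that protocol and put the first pictures down to probable staining or detection effects. If disagreement survives at the plateau, I will check sensitivity in both channels before considering different compartments.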